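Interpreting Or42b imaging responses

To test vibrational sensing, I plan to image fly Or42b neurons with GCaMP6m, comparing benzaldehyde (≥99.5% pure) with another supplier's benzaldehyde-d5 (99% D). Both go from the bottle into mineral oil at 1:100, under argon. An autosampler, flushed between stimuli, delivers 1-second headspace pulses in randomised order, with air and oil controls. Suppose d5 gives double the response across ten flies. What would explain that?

I first ask what reaches the antenna from each bottle. The 99% D figure describes isotopic enrichment and says nothing about chemical purity, while 99.5% purity still permits 5,000 ppm of other compounds. Different suppliers and syntheses will leave different traces. Or42b responds weakly at best to benzaldehyde but is extremely sensitive to small esters such as ethyl acetate, a common work-up solvent. Ethyl acetate is also roughly a hundred times more volatile, so it becomes enriched in the headspace. Parts per million to tens of parts per million could plausibly double a weak response. Argon, flushing, randomisation and oil blanks cannot control for something already in the bottle, and all ten flies sample the same two bottles.

Could deuteration itself alter delivery or ordinary binding? I would expect volatility to change by a few percent at most, and binding only modestly, so neither is a good explanation for a doubling.

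My leading explanation is therefore a trace volatile agonist in the d5 sample, probably an ester, and I would not take the result as evidence of vibrational sensing. I would separate each headspace by gas chromatography while imaging the neurons, then compare responses at the benzaldehyde peaks at matched doses. I expect the extra activity to elute elsewhere and the purified isotopologues to act alike. I would identify the active peak by mass spectrometry and add that amount to ordinary benzaldehyde to see whether it reproduces the doubling.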